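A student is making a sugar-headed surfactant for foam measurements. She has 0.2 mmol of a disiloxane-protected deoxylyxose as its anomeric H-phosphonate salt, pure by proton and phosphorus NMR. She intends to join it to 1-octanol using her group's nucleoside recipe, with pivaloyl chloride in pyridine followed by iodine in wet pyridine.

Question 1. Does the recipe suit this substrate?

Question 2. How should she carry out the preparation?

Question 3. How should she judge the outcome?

Answer 1. Her phosphorus sits at the anomeric position of a reactive, silylated deoxy sugar, where activation makes it a good leaving group. Pyridine, present in huge excess, can displace it and give an N-glycosyl pyridinium salt as a major by-product. She should use 2,6-lutidine, whose methyl groups hinder attack at carbon. Either stage could cause displacement, so the iodine solution must also be free of pyridine.

Answer 2. She should co-evaporate the salt with toluene and dry it under vacuum overnight. Next she dissolves it in 2–4.8 mL of dry lutidine, adds 0.8–1.0 mmol of octanol and stirs for ten minutes. She adds 0.9 mmol of pivaloyl chloride dropwise at room temperature and follows aliquots by ³¹P NMR, allowing about 22 hours. She stops when coupling is complete, because further standing opens the disiloxane.

At 0 °C, she adds 0.3 mmol of iodine in 2 mL of 50:1 lutidine/water and stirs for an hour. She quenches with thiosulfate in triethylammonium bicarbonate buffer and extracts with chloroform. She then chromatographs on silica with 0–10% methanol in chloroform containing 1% triethylamine, repeating if necessary. A final buffer wash gives the stable triethylammonium salt.

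Answer 3. She should expect about 40%, or 0.08 mmol. In CDCl₃, the diester has a phosphorus signal near −2 ppm, and its anomeric proton couples to phosphorus by 6–7.5 Hz. Signals near −5 and −9 ppm indicate pivaloyl phosphonate and pivaloyl phosphate, respectively. If these are large, she should try five equivalents of alcohol, 2.5 of pivaloyl chloride and less solvent. Gel filtration after deprotection removes residues.

This advice is extrapolated from one protected azidoarabinose, and the gain over pyridine is unquantified, so her own spectra must confirm that it carries over.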